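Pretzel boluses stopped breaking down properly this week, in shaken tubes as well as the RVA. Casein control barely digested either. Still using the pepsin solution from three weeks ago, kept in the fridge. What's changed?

Your pepsin solution has most likely lost its activity. Pepsin digests itself in acidic solution, even in the fridge, and is irreversibly inactivated at around neutral pH and above, so three weeks is too long to trust it. Failure with casein and in both vessels points away from the pretzels or the mixing.

I'd work through it in this order:

1. Make fresh pepsin from powder. Dissolve it in cold water just before use, keep it on ice, and add it to the already acidified mixture to give 2,000 U/mL, or your usual dose. Avoid dissolving it in gastric electrolyte stock that hasn't been pH adjusted.

2. Check the pH in the digest itself. A drifting electrode or a new batch of acid or gastric fluid could also spoil both casein and pretzel runs. Recalibrate with fresh buffers and confirm pH 3 after adding the food and again 15 minutes later, since pretzels have an alkaline crust and pepsin slows sharply above about pH 4.

3. Suspect the powder if fresh solution fails at the right pH. It may have got damp or been left warm, so try an unopened bottle or borrow some that is known to work. Recalculate the dose for a different lot, as activity per milligram varies widely.

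The quickest test is three tubes of casein at the same verified pH and 37 °C, with old pepsin, fresh pepsin and no enzyme. Give them 30 to 60 minutes and use your usual readout. If only the fresh one digests, discard the old solution and carry on. If neither enzyme works, check the powder with the haemoglobin assay.

The decline was probably gradual, so look back over the casein controls and repeat any important runs made with the stored solution, even those that seemed acceptable. To make daily preparation painless, weigh out single-use portions of powder and keep them dry at −20 °C, letting each warm up before opening.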